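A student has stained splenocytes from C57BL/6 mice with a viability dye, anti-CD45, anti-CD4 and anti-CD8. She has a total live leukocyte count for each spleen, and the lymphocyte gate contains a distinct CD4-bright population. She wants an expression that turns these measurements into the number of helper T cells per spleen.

The usual calculation counts every CD4-bright lymphocyte as a T cell, which overestimates T cells whenever another abundant population is equally bright. The size of that error follows from how events enter the gate.

Let N be the live leukocyte count and f the fraction of live, single CD45-positive events that are CD4-bright lymphocytes. The antibody binds any cell displaying CD4, so, neglecting rare populations:

N × f = T + p × M

Here T is the number of CD4 T cells, M is the number of marginal zone B cells, and p is the fraction of those B cells bright enough to enter the gate.

In rat spleen, M is large and p approaches one half. CD3 or TCR staining is then needed to separate the two terms.

These spleens came from mice, whose marginal zone B cells are CD4-negative. Thus p is effectively zero, leaving:

T ≈ N × f

The student can use the ordinary calculation. She should gate CD4-bright, CD8-negative lymphocytes, divide by all live, single CD45-positive events, and multiply by that spleen's leukocyte count.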